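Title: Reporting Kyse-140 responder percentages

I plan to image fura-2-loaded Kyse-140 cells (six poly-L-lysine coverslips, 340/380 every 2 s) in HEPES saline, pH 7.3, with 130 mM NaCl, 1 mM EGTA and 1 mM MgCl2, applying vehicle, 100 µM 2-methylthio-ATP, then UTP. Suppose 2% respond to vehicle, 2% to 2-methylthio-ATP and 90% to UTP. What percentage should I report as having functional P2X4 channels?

Let's trace where the calcium would come from. Fura-2 assays of P2X channels normally use cells bathed in 1–2 mM calcium, because the signal depends on calcium entering through the pore. Our bath has 1 mM EGTA and no added calcium. P2X4 could open and carry a substantial sodium current while the fura-2 ratio stayed flat. That removes essentially the whole signal, so we would expect vehicle-level responses whether none or all of the cells had working channels.

Does the 90% UTP response reassure us? UTP activates P2Y receptors, which release calcium from internal stores. It shows that the cells are loaded and responsive, but it doesn't test influx.

So we can't report any P2X4 percentage, including 0% or 2%. We can report that 2-methylthio-ATP produced no calcium release above vehicle in calcium-free saline. To count P2X4-positive cells, we should repeat without EGTA in 1–2 mM calcium, then check that responses are potentiated by ivermectin and reduced by a P2X4 antagonist or knockdown, since the agonist isn't selective. Patch clamp would test the current directly.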